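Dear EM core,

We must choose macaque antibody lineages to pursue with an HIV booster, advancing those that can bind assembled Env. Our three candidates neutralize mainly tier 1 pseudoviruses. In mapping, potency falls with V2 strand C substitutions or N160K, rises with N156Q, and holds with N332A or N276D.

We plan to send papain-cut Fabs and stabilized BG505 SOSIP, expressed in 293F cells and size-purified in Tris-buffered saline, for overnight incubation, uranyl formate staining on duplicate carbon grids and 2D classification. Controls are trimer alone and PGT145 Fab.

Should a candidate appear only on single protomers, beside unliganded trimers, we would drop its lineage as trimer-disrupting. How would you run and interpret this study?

The mapping gives us a starting picture. Dependence on strand C and N160 points to the V2 apex, while improvement with N156Q suggests that this glycan, or the closed packing it supports, restricts access. Together with mainly tier 1 neutralization, that suggests antibodies needing a somewhat open apex. Neutralization itself is evidence that they engage functional, assembled Env on those viruses.

Now we offer them BG505 SOSIP, which has a different, tier 2 sequence, retains N156 and is engineered to stay closed. They may simply be unable to bind it. Yet even size-purified preparations can contain or slowly release a few protomers, on which strand C is more exposed. A Fab that merely collects those would give us decorated protomers beside empty trimers. So would a Fab that binds trimers and breaks them.

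Would our controls separate these explanations? PGT145 confirms that properly folded trimers exist, but it does not report free protomers. Trimer alone looks like the right baseline, except that bare protomers are small and easily missed during picking and classification. Adding a Fab makes them larger and more recognizable, so the same background population could appear only in the candidate sample. Class counts therefore cannot establish disruption.

Acidic stain or carbon adsorption could damage trimers, but intact controls would argue against general damage. Papain cleavage sacrifices avidity, though decorated protomers would show that the Fabs still bind. Neither warrants changing the preparation.

I am fairly confident that dropping a lineage on this image risks discarding a useful one. I would run the study with two additions. First, include a trimer from a virus each candidate neutralizes well, using its N156Q variant if that assembles properly. Second, measure trimer abundance by analytical size exclusion after short and overnight incubations, with and without Fab. We should advance lineages that decorate intact trimers, and call one disrupting only if it causes trimer loss beyond the matched control.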